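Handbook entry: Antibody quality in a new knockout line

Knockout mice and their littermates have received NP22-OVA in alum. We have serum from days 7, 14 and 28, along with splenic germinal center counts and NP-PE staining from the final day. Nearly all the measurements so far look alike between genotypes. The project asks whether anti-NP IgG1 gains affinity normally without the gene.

1. Check the question. Dense conjugates can hide changes in competition between NP- and OVA-specific cells, because NP already dominates almost completely. This project concerns affinity within the NP response, so keep NP22-OVA.
2. Titrate each serum on sparsely and densely haptenated NP-BSA, detecting IgG1. The sparse coat favors high-affinity antibody, while the dense coat also captures weaker binders.
3. Divide the sparse-coat titer by the dense-coat titer to adjust for response size.
4. Compare genotypes over time, because this ratio rises as affinity matures.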